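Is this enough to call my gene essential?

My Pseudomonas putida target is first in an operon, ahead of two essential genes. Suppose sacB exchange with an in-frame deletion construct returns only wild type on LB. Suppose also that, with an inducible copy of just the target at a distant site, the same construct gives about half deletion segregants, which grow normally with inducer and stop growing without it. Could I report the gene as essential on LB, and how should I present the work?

Most people would first try the straightforward reading, that the cells need this gene's product, and here that is right.

The reading is unsafe when the only evidence is failure to recover a deletion upstream of essential genes. A dispensable gene in that position can resist in-frame deletion while accepting a resistance cassette aligned with the operon, as uncounted bench work on P. aeruginosa lbcA indicates. The deletion may depress downstream expression, or the unmarked mutant may just be rare and overlooked.

Your inducer-dependent strain disposes of both explanations. It carries exactly the deletion in question and grows normally when only the target is supplied from elsewhere. A distant copy cannot restore a promoter missing from the operon, so the deletion leaves adequate expression of the downstream genes. Rarity is no explanation either, because you have the mutant in hand and can watch it stop growing when the product is withdrawn.

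Present the work in the ordinary order:

1. Describe the deletion, including the codons retained, and state that the inducible construct contains only the target gene.

2. Give the numbers of deletion and wild-type segregants with and without the extra copy, counting colonies that have lost the vector marker.

3. Show the usual colony PCR across the native locus, which distinguishes it from the added copy.

4. Show growth of the conditional strain with and without inducer. Give this the most space, since it directly ties growth to the product.

5. State the medium and temperature used.

A cassette replacement is unnecessary for this conclusion. With the results you describe, go ahead and report the gene as essential for growth on LB.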